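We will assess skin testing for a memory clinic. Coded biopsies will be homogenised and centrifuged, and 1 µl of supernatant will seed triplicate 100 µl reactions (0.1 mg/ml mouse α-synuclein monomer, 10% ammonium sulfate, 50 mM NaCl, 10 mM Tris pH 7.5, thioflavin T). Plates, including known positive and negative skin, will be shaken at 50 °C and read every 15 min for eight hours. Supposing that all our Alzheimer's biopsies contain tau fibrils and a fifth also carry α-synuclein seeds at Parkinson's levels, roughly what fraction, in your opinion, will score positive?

The main thing to weigh is whether tau could seed your substrate, since every Alzheimer's biopsy would then be a potential false positive. Tau and α-synuclein can influence each other's aggregation, but efficient templating requires a matching fibril core, and theirs differ in sequence and fold. Your 1 µl of clarified skin extract should contain only traces of tau, diluted another hundredfold. To change the result, those traces would have to rival true α-synuclein seeds within eight hours, which is unlikely. Nor will they bind enough thioflavin T to register directly.

The mixture could also nucleate by itself. Ammonium sulfate at 10% is roughly 0.75 M and salts protein out, mouse α-synuclein aggregates faster than human, and shaking renews the air-water interface. Warming also lowers Tris set at room temperature to roughly pH 6.8. However, monomer is only about 7 µM, the run is short, and these conditions accelerate seeded growth too. Your negative skin experiences all of them, along with the same plastic and dye, so it will show whether spontaneous aggregation intrudes.

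In the other direction, centrifugation could pellet some seeds, while skin lipids or blood could inhibit growth. A light clarifying spin should leave small seeds suspended, and dilution weakens inhibitors. Mouse monomer accepts human seeds, and your positive skin, processed identically, tests recovery at the very seed levels you have stipulated.

I would expect roughly 20% to score positive, essentially the biopsies carrying α-synuclein seeds, or slightly fewer if sampling misses affected nerve fibres. The tau-only biopsies should remain negative. Seal the plates against evaporation, fix the threshold and a two-of-three-wells rule before decoding, and read positives as evidence of coexisting α-synuclein pathology.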